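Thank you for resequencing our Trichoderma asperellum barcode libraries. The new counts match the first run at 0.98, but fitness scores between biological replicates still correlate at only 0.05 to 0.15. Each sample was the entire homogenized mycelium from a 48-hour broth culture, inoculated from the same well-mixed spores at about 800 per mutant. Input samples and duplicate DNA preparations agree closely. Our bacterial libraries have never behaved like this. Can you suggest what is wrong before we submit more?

The likeliest cause is using mycelium from broth, which can give almost uncorrelated replicates in Trichoderma. Your checks largely clear the sequencing, extraction and inoculum. The mechanism is uncertain, but unlike bacteria, germlings tangle and fuse without separating and remixing. Each flask probably gets different chance winners, which homogenizing cannot undo.

Before submitting more, I suggest the following:

1. Pilot a switch to agar. Spread spores evenly on large plates and collect the new conidia once mature, roughly three to four days at 28 °C. Sporulation repackages nuclei into mixable units, so expect better, though imperfect, agreement.
2. Run matched control plates to filter out general sporulation defects, and call hits against both these and the input.
3. Inspect the existing counts. Different barcodes dominating each flask, with disagreement between insertions in the same gene, would support uneven growth. If counts stay close to the input, the broth may simply impose too little selection for scores to correlate.
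4. Include a condition with predictable losers, such as minimal medium for auxotrophs. These can drop out even in a noisy assay, so check replicate correlations too.

Three replicates alongside your current method should be enough to choose a format. If broth is essential or your condition prevents sporulation, try harvesting at about 24 hours, using filtered spores in baffled flasks at 200 to 250 rpm to keep clumps small. If it stays noisy, pool several independent flasks per replicate and combine insertions by gene. Further sequencing of the present libraries will not help.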